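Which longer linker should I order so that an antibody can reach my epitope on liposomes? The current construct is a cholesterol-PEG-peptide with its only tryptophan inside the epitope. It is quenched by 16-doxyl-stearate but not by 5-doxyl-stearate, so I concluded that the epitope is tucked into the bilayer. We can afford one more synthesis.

Hold the order, because that tryptophan may already be exposed. Burial usually produces quenching by both probes. Your pattern establishes no depth, since 16-doxyl can reach surface residues, probably by snorkeling.

Measure acrylamide quenching with and without liposomes, fitting unquenched over quenched intensity to 1 + Ksv[acrylamide], and compare emission peaks. Use di-8-ANEPPS to verify binding independently, as unattached peptide would also seem accessible.

Binding with mostly preserved Ksv and emission around 350 nm removes your reason for redesigning. A sharply reduced Ksv together with a blue shift would support your concern.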